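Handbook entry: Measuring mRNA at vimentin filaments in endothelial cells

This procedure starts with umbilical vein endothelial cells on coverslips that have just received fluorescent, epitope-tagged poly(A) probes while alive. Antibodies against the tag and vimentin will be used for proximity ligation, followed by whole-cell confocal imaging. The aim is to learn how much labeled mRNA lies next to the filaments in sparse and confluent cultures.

Most people reach for paraformaldehyde (PFA) to keep the RNA in place. Here it can undercount contacts, even in the cytoskeletal buffer BRB80. The probes are already bound, so let the protein decide.

1. Return the cells to growth medium for 15 minutes so they recover from delivery.
2. Apply methanol for 10 minutes and acetone for 2, conventionally at −20 °C, then wash three times in PBS. This favors vimentin ligation signal without noticeably reducing probe signal.
3. Prepare matched coverslips with 1% PFA for 10 minutes and 0.2% Triton X-100 for 5. Evidence across antibodies and cell types is lacking, so measure the difference here.
4. Titrate antibodies from two- to twentyfold more dilute than for immunofluorescence to limit background.
5. For each fixative, include untagged probes and cells pretreated with 6 mM acrylamide for 4 hours to disrupt vimentin. Both should nearly eliminate puncta.
6. Calculate puncta divided by probe volume in about 30 cells per fixative, then repeat. Staining alone can look identical under both.
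7. Adopt the fixative with the most specific ligation signal, provided RNA and filaments are retained.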